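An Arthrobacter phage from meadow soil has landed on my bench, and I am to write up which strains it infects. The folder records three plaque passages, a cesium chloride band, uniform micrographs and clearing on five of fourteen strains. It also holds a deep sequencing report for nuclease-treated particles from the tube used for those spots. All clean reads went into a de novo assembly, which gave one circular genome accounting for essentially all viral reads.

The detail that matters is that one genome explains the viral reads from the very tube that was assayed. Without it, I would be writing about a stock of uncertain composition. Two different phages can share a shape, settle in the same band and keep appearing together in picked plaques, in which case a host list might belong partly to each.

That concern would remain if someone had kept only the best contig, sequenced another batch, or left many viral reads unexplained. None of those applies. A companion at appreciable abundance would have left its own contigs or unmapped reads. I can treat this as one phage within the detection limit, and I have no reason to design primers for separating genomes or to screen more plaques.

What remains is the usual work of turning spots into a host range.

First, I will titer this same tube on the isolation host to get a current reference value.

Next, I will plate a tenfold dilution series on each of the fourteen strains, keeping the medium and temperature constant and including lawns with buffer alone. I want discrete plaques at higher dilutions, because a concentrated drop can clear cells without producing progeny.

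Then I will divide the titer on each strain by the titer on the isolation host to obtain its efficiency of plating, and repeat the measurement with fresh cultures.

If one of the five cleared strains gives no plaques, I will infect it in broth and compare the starting and final titers on the isolation host. A clear rise will count as productive infection. Otherwise, I will record clearing only.

Finally, I will assign the confirmed hosts to this phage by name, with a sentence in the methods explaining that deep sequencing of the assay stock detected a single genome.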